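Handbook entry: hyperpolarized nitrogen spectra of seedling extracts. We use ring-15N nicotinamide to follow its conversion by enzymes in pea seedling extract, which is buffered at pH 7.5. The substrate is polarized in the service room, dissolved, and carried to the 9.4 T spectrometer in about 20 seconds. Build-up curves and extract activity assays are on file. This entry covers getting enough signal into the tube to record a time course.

1. Dissolve in ordinary water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. Matching the extract's pH fails because neutral low-field T1 is only a few seconds, leaving under a thousandth of the signal.
2. Confirm pH 12–13 after dissolution, and carry the sample that way. Lifetime keeps improving far above the ring pKa of 3.35, and no protective additive or transfer magnet is needed.
3. Leave out D2O. It does not rescue neutral transfer, and in base it lowers T1 and polarization.
4. Keep the stock concentrate free of base, which hydrolyzes nicotinamide to nicotinate. Little converts during the short carry.
5. Add pretitrated acid at the magnet, mix quickly and thoroughly, combine with the extract and acquire immediately. A few seconds of shaking in the stray field can cost most of the polarization, while poor mixing produces two resonances.

The evidence is limited and laboratories disagree, so first compare neutral and alkaline transfers without extract, looking for a peak near 300 ppm.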